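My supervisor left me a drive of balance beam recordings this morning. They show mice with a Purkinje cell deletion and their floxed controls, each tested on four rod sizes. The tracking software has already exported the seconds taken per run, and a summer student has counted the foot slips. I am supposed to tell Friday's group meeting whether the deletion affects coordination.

These numbers arise whenever a mouse passes two marks, however it travels, and an impaired animal can sometimes crawl as fast as controls walk. Before trusting seconds or slips, I'll blindly tag every run as walking (belly clear, paws on top), crawling (dragging or clasping) or failing (falling, jumping or needing rescue). Then I'll compare each mouse's walks per attempt, times and slips between genotypes, rod by rod, since only intermediate rods or the thinnest may reveal anything. Labs report mixed findings, so I must check whether our crawls really match walks for speed on the same rod.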